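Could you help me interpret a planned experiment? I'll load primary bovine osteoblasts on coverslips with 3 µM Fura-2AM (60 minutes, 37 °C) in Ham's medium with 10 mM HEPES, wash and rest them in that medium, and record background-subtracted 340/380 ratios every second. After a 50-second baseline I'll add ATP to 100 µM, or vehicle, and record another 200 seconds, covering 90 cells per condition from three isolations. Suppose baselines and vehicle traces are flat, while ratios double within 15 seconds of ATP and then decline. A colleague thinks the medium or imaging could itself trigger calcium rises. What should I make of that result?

Your colleague's concern can be checked by following the dye from loading to the final ratio. Fura-2AM enters the cells, where esterases convert it to the calcium-sensitive form. Dye left outside is washed away, and the rest period lets cleavage finish. At 37 °C some will enter organelles, and some will later leak out. Uncleaved, trapped or leaked dye adds a steady or slowly drifting signal that usually compresses the response. It could distort absolute calcium estimates, but it would not double the ratio within seconds of ATP alone.

Next, the light passes through Ham's medium, where riboflavin and any phenol red can add background or absorb light. Subtraction removes most of the background, and what remains is common to both groups. Ultraviolet exposure can bleach dye and generate reactive species in such media, while adding liquid can shear osteoblasts enough to trigger calcium signals. To explain your result, though, these effects would have to be large, begin at the addition and spare the vehicle cells. Those cells receive the same medium, light and handling, and they stay flat throughout.

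That leaves what ATP itself brings. At 100 µM it is far too dilute to shift the pH appreciably against 10 mM HEPES, and it absorbs negligibly at 340 and 380 nm. It binds some extracellular calcium and magnesium, but that would hardly mimic a sharp rise in cytosolic calcium.

I would read this as a real ATP-evoked calcium transient, with your controls answering your colleague's objection. The rapid rise fits P2 receptor activation, most likely P2Y-driven release from stores, and the decline fits desensitisation and calcium clearance. Report it as a doubling of the ratio, since the ratio is not proportional to calcium concentration. You would need calcium-free medium or antagonists only to establish the calcium source or receptor.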